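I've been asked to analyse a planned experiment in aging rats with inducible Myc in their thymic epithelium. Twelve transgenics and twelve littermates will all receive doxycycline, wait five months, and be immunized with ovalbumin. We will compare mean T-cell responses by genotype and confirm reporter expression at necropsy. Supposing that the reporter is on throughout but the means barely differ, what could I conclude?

Most people would ask whether doxycycline itself alters immunity, but both groups receive it.

What bothers me is that a single number will represent individuals who share a treatment and may not share its effect. Whenever unlike responses are merged, a large change in some is weakened, or even overturned, by the others. I remember this from corneal testing: soon after tear gland removal, rats can blink less while a filament presses and more as it lifts, so counting every blink conceals the reduced pressure response.

Here the unlike parts would be rats that regrow a thymus and rats that don't. I'd expect shrinkage rather than reversal, since the latter should just resemble controls. If four of twelve responded, I'd see a third of their benefit, and might wrongly write that regrowth does nothing for immunity.

In mice, Myc induction regrows the aged thymus in only about a third of animals. The rest express the reporter equally well, and nobody knows why they fail. For rats that is only a suspicion, but a flat result would mean no more than "no average benefit detected".

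I'll request an unchallenged pilot to estimate the responding fraction and calibrate ultrasound volume against thymic cell counts. We should then induce at least twelve divided by that fraction, which is 36 if rats resemble mice. I'll fix a size cutoff, classify every rat before immunization, and analyse enlarged transgenics, unenlarged transgenics and littermates separately, with the pooled comparison alongside.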